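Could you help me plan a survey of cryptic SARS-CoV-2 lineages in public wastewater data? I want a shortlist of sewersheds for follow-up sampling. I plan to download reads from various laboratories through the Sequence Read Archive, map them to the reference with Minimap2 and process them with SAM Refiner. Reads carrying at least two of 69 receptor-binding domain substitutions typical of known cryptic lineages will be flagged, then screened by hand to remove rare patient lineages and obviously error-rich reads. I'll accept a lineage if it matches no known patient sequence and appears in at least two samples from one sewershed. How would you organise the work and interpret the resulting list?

With other laboratories' reads, I would first ask whether artefacts could pass your rules. Random errors would have to put the same two or more listed substitutions on otherwise clean reads in separate samples, which is unlikely. Systematic errors or contamination can recur, but they tend to follow a protocol or run across sites, and contaminants are mostly patient lineages, which you exclude. An occasional survivor would cost you one follow-up, so your criteria are adequate for a shortlist.

Tabulate accessions by sewershed, date and laboratory, merging repeat runs of the same sample. Map and process everything with fixed settings, flag and review the reads, and group them by shared substitutions. For each accepted lineage, record its dates, read counts, relative abundance and receptor-binding domain coverage.

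Treat the list as sewersheds with credible evidence of a cryptic lineage on those dates, remembering that thinly sequenced sites can be missed. Sample first where detections are recent, repeated and supported by several linked substitutions.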